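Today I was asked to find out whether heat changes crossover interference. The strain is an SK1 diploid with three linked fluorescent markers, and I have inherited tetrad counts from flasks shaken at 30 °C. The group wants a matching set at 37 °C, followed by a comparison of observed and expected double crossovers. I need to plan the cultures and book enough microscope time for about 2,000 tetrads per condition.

A rushed answer would estimate interference from a handful of double crossovers, or declare 37 °C too hot for meiosis. That is where copying the flask protocol would probably leave me. SK1 barely sporulates in liquid at that temperature, although most cells can do so on agar. A heat pulse would not tell me about meiosis under sustained heat.

So I will use plates containing 1% potassium acetate, 0.1% yeast extract, 0.05% glucose and 2% agar. I'll grow three independent 5 mL YPD overnights at 30 °C, resuspend each in 450 µL sterile water, spread 150 µL per plate and allow ten days. I also need new 30 °C controls on agar, since the inherited counts would confound heat with culture method.

Before booking the microscope, I'll count 200 cells twice and divide 2,000 by the four-spored fraction to get my screening load. I can't assume our marked derivative yields well until I see that count. Only tetrads with all three colors segregating 2:2 will enter the interference calculation, because a lost signal could create a false crossover.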